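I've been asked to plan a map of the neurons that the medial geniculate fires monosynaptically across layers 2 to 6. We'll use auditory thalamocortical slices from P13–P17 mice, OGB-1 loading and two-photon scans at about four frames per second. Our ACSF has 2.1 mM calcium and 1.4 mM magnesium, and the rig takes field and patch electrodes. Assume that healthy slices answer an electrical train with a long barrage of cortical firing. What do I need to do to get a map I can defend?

The barrage is what I have to deal with. It's an UP state, and most cells that flash will have fired only as part of it. My scans can't sort them out. Nor can I count on sneaking underneath it, because UP states can start at currents that give no detectable early spikes.

That ordering isn't backed by much evidence, so I'll begin by stepping from about 10 to 150 μA in our usual ACSF, tallying pulse-locked spikes and UP states separately in layers 4 and 5. If early firing is dependable and flattens out below the burst threshold, I can image there. Otherwise I need to shut down the bursts.

For that, I'll watch layer 5 multiunit activity and find a current at which four pulses at 40 Hz give UP states on back-to-back trials, probably 50–100 μA. Then I'll go to 4 mM calcium and 4.2 mM magnesium, with chlorides in place of the phosphate and sulfate salts. My alternative is 40 μM APV. If bursts break through, I need a lower setting that still evokes them in the usual bath.

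Once they have vanished and I can still see the early field potential, I'll scan. Keeping only a tenth to a fifth of the responders shouldn't alarm me.

Next I'll patch some, looking for EPSP latency under 5 ms, spike latency under 10 ms and jitter under 1 ms. Martinotti-like cells can fire later despite direct drive, so a late spike alone won't disqualify one. I'll finish with 10 μM CNQX plus 40 μM APV, since spikes that persist would point to antidromic activation.

The field potential tells me that input survives, but suppression can still cost me direct spikes, perhaps unevenly across cell types. If we need to claim completeness, I'll hold a few direct responders on-cell during wash-in and watch for dropout. I'll label the figure as a possibly biased subset of directly driven neurons.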